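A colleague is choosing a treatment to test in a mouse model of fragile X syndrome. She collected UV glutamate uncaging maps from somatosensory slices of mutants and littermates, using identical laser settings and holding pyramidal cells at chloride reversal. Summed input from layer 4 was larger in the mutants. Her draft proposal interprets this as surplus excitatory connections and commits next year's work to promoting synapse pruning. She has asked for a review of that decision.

Reading a larger map as more wiring is customary, but it assumes that flashes recruit excitatory cells equally in both genotypes. Uncaging also activates parvalbumin (PV) interneurons, which spike earlier and seem to veto nearby excitatory spikes. Weaker inhibition in mutants could therefore enlarge their maps without adding a synapse. Clamping at chloride reversal does not address this.

Before choosing a treatment, she should cross the line to PV-Cre and express Cre-dependent eNpHR3.0 across the mapped region in both groups. Each cell should be mapped with and without 593 nm illumination, running from 7 ms before each flash to 60 ms afterward. She must verify comparable expression and loss of evoked PV spikes in both genotypes. This avoids the epileptiform activity of GABA-A blockade.

She should then compare silenced maps and each layer's silenced-to-control ratio. If the gap closes, altered inhibition is the likelier explanation. If it persists, stronger connectivity becomes more plausible, although residual inhibition and excitability still matter. Evidence for this bias is narrow, so she should measure it instead of borrowing a correction factor.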